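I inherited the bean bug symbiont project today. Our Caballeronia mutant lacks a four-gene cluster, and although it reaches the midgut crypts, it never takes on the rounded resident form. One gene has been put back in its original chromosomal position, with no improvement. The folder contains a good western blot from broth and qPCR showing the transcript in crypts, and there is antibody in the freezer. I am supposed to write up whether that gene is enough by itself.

My first instinct is to write "expressed but insufficient." However, protein in broth and RNA in crypts can coexist with no protein in crypts. I don't know how common that is, so I'll look. I'll stain crypt bacteria from wild type, the mutant, this strain and an intact-cluster restoration, using the mutant for background and comparing cells of like shape. If the cluster rescues and my strain matches its staining, "insufficient" holds. Without protein, the question stays open. Stalled development could itself explain missing protein, so I'll also sample before the strains diverge, provided expression has begun.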